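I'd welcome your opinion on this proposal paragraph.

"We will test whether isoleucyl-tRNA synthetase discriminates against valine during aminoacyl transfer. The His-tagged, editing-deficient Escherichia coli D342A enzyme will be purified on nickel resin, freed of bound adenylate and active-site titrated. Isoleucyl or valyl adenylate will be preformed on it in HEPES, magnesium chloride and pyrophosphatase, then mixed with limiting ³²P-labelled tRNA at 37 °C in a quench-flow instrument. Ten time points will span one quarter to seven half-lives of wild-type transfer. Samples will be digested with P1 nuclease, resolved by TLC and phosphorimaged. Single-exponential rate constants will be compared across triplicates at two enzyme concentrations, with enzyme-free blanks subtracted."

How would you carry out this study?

With the usual label at the tRNA's terminal adenosine, P1 digestion yields labelled aminoacyl-AMP from charged molecules and AMP from uncharged ones. The preformed adenylate is unlabelled, so it cannot contribute to the product spot, and enzyme-free blanks cover background.

That spot does not reliably identify the amino acid. Isoleucyl adenylate carried through purification could charge the limiting tRNA and make valine appear equally fast, but the enzyme is explicitly freed of it. Isoleucine in the valine stock could act similarly, since activation favours it by roughly two hundredfold. With suitably pure valine, however, it should occupy a minority of sites, and in a single turnover it would be expected to give a minor phase rather than dominate the curve.

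Editing could hide transfer by destroying Val-tRNA, but D342A strongly suppresses that hydrolysis, and residual activity should be slow on a quench-flow timescale. Some valyl adenylate may hydrolyse before transfer, although excess loaded enzyme cushions that loss. Pyrophosphatase prevents reversal of activation. Slow tRNA binding could also make two different chemical rates look equal, which the two enzyme concentrations test directly.

The sampling window is based on wild-type transfer, but the mutation lies in the separate editing domain, making that a reasonable guide. If valine transferred twice as slowly, the reaction would still be about 90% complete at the last point. At ten times slower it would reach roughly 40%, giving a less precise constant but unmistakable discrimination.

None of these risks seems strong enough to justify a change, so the study should go ahead as planned. If the curves are single exponentials with rates independent of enzyme concentration, their comparison should give a fairly confident measure of discrimination during transfer.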